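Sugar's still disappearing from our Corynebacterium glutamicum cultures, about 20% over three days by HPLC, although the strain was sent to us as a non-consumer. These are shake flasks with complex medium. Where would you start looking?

I'd start with an uninoculated flask, shaken alongside for three days, to see whether the loss needs cells at all.

1. If the blank loses sugar too, suspect reaction with the medium, especially if it browns. Add filter-sterilised sugar after autoclaving and hold the pH near 7.
2. If loss needs cells, streak for contaminants, verify the strain's identity and genotype, and repeat from single colonies.
3. If a pure culture still does it, suspect cometabolism, since "non-consumer" often only means no growth on that sugar alone. Compare CGXII plus the sugar, with and without glucose, and look for new polyol or acid peaks.
4. Spike spent medium with sugar to check recovery, and run a culture without added sugar to reveal coeluting medium components.

Weigh the flasks too, because evaporation masks losses.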